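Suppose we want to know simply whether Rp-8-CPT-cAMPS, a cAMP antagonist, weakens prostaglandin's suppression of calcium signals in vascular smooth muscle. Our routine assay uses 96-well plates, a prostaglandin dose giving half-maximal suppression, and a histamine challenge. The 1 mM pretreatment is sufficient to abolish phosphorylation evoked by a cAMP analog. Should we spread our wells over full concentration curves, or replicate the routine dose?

Drug delivery is no concern, since the pretreatment blocks the analog inside cells.

A single downstream measurement can, however, miss a loss when the response is already at its ceiling. Bees extend the proboscis equally often to well and poorly learnt odours at high concentration, probably for this reason. With saturating prostaglandin, calcium suppression likewise survives an antagonist that reduces bulk phosphorylation.

But this assay sits halfway up the functional curve, where the antagonist's rightward shift appears directly as less suppression. Replicate the routine dose. Compare antagonist with vehicle in independent cultures, expressing suppression relative to each group's wells given histamine without prostaglandin.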